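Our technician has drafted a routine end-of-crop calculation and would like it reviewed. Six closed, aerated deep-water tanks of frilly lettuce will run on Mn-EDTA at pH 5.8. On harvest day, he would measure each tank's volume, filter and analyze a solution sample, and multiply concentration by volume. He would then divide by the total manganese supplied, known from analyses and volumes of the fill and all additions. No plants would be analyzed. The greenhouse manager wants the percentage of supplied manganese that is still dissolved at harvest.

A harvest-day reading is the net result of everything that has happened in the tank. Manganese arrives in the fill and later additions, some leaves the solution during the crop, and the analysis measures what is still dissolved.

Such readings cause trouble when the portion that has left is called plant uptake. In closed, aerated deep-water lettuce, about half of the manganese supplied is found in neither the plants nor the solution, so that interpretation roughly doubles the crop's share. An uptake question would call for dry masses and tissue concentrations.

The manager, though, is asking how much is still dissolved. The technician will measure that directly, along with the amount supplied. Neither quantity depends on how the rest divides between the lettuce and any other destination. His plan is sound, and plant samples would add nothing to the answer.

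He should proceed as drafted.

1. Multiply the measured concentration of the first fill by its volume, do the same for each addition, and total them to get milligrams supplied.
2. On harvest day, record the volume left in each tank and take a sample of the mixed solution.
3. Filter the sample and submit it according to the laboratory's usual instructions for dissolved metals.
4. Multiply the result in mg/L by the remaining liters.
5. Divide by the milligrams supplied and multiply by 100. If a tank were to receive 30 mg and finish with 60 L at 0.04 mg/L, it would hold 2.4 mg, or 8% of its supply.
6. Where a result is below the detection limit, use that limit in the calculation and give the percentage as a "less than" value.
7. List all six percentages so that the manager can see the spread among tanks.

The draft is approved without changes. Report the result as the percentage of supplied manganese remaining dissolved at harvest.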